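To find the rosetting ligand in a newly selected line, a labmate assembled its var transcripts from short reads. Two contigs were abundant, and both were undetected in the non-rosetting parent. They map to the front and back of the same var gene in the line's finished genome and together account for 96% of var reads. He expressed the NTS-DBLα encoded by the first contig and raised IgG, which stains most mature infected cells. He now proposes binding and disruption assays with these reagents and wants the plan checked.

The plan is sound. The reason to widen such a search would be a second abundant, enriched var gene. Cells might then display two PfEMP1 variants, and an inactive one could be exclusive to the selected line and stain widely just by accompanying the adhesin. Each variant would need its own construct and antibodies from the start.

Here, the two contigs are pieces of one gene, which supplies nearly all the var reads. They describe a single candidate, and he has already made its usual erythrocyte-binding region. Ordinary functional confirmation is all that remains.

He should incubate uninfected erythrocytes with the protein, starting at 100 µg/ml for an hour on ice, and read binding by flow cytometry against known rosetting and non-rosetting NTS-DBLα controls. He should also treat rosettes with his IgG at 0.1–100 µg/ml for an hour at 37°C, using IgG against an irrelevant variant for comparison. If the domain binds and the antibody disrupts rosettes, he can report this PfEMP1 as the ligand. No additional immunization is needed beforehand.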